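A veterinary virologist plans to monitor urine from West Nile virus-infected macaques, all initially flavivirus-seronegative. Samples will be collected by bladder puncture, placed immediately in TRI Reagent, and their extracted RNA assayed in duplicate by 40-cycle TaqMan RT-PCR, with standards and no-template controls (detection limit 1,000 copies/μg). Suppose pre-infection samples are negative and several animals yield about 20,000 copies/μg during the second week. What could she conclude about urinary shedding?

She could conclude that those macaques shed West Nile virus RNA in their urine during the second week of infection. At about 20,000 copies/μg, the signal is twenty times the detection limit, or roughly four cycles earlier, so it is a convincing positive when duplicates agree and the no-template controls are clean.

Could preserving the urine in TRI Reagent have produced the signal? For that to happen, the reagent would have to supply a sequence recognised by both primers and the probe, or generate fluorescence that mimics amplification. Its phenol and guanidinium simply denature proteins and protect RNA, and any carryover tends to inhibit the reaction, lowering the count. The pre-infection samples also went through the same treatment and were negative, so preservation does not explain the result.

The animals' initial seronegativity and negative baseline urine tie the RNA to this infection, and bladder puncture avoids contamination from faeces, the genital tract and cage surfaces. She can report how many animals were positive, on which days and at what levels, describing negative samples as below 1,000 copies/μg.

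The finding concerns viral RNA, which is what RT-PCR measures. TRI Reagent inactivates virus, so a separate question about infectivity would require culture of untreated urine. For her monitoring purpose, the result shows that urinary shedding occurs in at least some infected macaques and is readily detectable in the second week.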